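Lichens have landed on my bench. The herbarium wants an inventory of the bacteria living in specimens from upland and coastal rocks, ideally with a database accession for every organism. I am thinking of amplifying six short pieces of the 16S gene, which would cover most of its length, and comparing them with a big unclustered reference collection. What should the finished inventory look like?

A quick list of accessions would present tied candidates as identified organisms. Six regions shrink those ties greatly, yet one such panel singles out only about 40% of unclustered Greengenes entries. I need the number for my own primers, read length and database. I will simulate the PCRs, retain just the bases I would read, group entries that match in every region, and count the ones standing alone. I will quote that fraction to the herbarium and deliver an inventory of groups, each with its effective number of candidate sequences.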